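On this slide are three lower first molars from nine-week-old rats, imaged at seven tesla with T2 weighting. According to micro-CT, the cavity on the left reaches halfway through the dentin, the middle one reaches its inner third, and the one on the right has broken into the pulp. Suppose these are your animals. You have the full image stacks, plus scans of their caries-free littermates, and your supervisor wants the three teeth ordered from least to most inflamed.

A quick ranking by brightness would probably put the sickest tooth at the healthy end. It would also diagnose pulpitis on the left from something the littermates have too. Their horns glow without any inflammatory cells, perhaps in response to cusp wear, although that explanation is unproven.

So begin with the littermates and learn where normal brightness stops. Then scroll through each carious tooth and ask how far it goes.

On the left, it stays within the horn. Call that indistinguishable from normal. There may be sparse inflammation, but you would need a microscope to know. In the middle, it extends across the coronal pulp, which suggests spreading inflammation. Do not expect its brightest pixel to be any brighter, because what grows is the area.

On the right, look immediately around the exposure. That dark pocket suggests severe inflammation, possibly because there is less free water. Keep any measurement local, or bright pulp next door will conceal it.

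Your provisional order is therefore left, middle, right. The evidence behind these patterns is limited, so check against stained sections.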